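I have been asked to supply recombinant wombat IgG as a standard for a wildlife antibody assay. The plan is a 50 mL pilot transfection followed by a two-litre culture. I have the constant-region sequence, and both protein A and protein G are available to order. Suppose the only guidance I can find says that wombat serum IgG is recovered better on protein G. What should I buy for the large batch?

The usual shortcut is to copy the serum method, but that describes a mixture and could make me discard a resin that suits my single clone. Black flying fox IgG1 is the warning: the recombinant antibody purifies on both resins even though serum from that bat family can favour G. My wombat construct needs its own check.

I'll align its Fc with human IgG1 and treat well-conserved contact residues as a hint about which resin to try first. Then I'll divide the clarified pilot medium equally between small A and G columns, staying under capacity. I'll compare heavy chain in the load, flow-through and eluate, accounting for fraction volumes, and test antigen binding with equal amounts of intact IgG.

If much of the antibody escapes A but stays on G, I'll buy G. If A captures it well and the product binds antigen, A is usable despite the serum advice. If both do well, recovery and cost can settle it. If neither does, I'll need another capture method. The bulk order waits for that pilot.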